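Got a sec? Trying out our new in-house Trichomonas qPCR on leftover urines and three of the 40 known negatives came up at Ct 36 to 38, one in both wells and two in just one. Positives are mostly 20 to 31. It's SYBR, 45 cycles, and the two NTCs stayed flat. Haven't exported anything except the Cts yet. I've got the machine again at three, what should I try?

Look at the melt curves before you set anything up. My best bet is primer dimer or another nonspecific product, which is common that late with SYBR. Flat NTCs don't exclude it, since they lack the urine DNA that primers can misprime on. If the run included a melt, overlay those wells on your positives. If not, and you kept the plate, melt it first thing at three.

A lower or differently shaped peak points to an artefact. A matching peak suggests real Trichomonas product, either from contamination or from a weak infection the original test missed, especially if that was microscopy. The single-well results could be either an artefact or a copy or two of target, so the sample positive in both wells is the most interesting. Check whether any of the three sat beside a strong positive during extraction or plating.

At three, run those extracts in triplicate with a few clean negatives, six to eight NTCs, an extraction blank if you have one, and a tenfold dilution series of a positive taken past detection. Load the positives last and include a melt. Keep the conditions the same unless the first melt already shows an artefact. In that case, try annealing 2 °C higher and compare your usual primer concentration with half, checking that the weakest dilutions still amplify.

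If the melt is ambiguous, run the products beside a positive on a 2 to 3% gel, well away from your setup bench. The right product in NTCs means fresh reagents and a clean-down. If it appears only in those urines, re-extract them and confirm with a validated assay against a different target. If nonspecific products survive optimisation, move to a probe.

You may well end up with 40 cycles and a required matching melt peak, but let the dilution series set any Ct cutoff. Urine loads can be low, particularly in men, so simply cutting at 35 could lose real infections.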